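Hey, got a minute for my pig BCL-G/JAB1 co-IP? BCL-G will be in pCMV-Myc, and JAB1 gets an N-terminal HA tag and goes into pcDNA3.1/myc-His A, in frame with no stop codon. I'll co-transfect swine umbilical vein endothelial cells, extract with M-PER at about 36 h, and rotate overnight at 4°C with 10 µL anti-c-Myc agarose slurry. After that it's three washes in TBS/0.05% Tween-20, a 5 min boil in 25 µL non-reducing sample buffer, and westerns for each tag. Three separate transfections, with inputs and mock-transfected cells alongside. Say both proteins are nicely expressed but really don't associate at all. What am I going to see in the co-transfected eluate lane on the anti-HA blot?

Look at what your JAB1 construct will actually make. With no stop codon and the insert in frame, translation continues into the vector's C-terminal myc and His tags. Your prey is therefore HA-JAB1-myc-His, and the anti-c-Myc agarose will capture it directly, whether or not BCL-G is there.

The washes won't remove it, because this is specific antibody binding. Myc-BCL-G will compete for the beads, but there's no reason it would exclude a well-expressed second Myc-tagged protein. Boiling releases both, and the anti-HA antibody then detects JAB1's N-terminal tag. Your mock lane will be blank at that position and the inputs will look fine, so neither will warn you, and all three transfections will agree. Any antibody shed from the beads should run mostly much higher under non-reducing conditions.

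The control that exposes this is the JAB1 construct with empty pCMV-Myc, which would give the same band without any BCL-G. To fix it, put a stop codon after JAB1 or move it into pCMV-HA, confirm that it no longer reacts with anti-Myc, and keep that JAB1-only control. With the existing plasmids, you could instead pull down with anti-HA and look for Myc-BCL-G, provided you can resolve it from the similarly sized, Myc-tagged JAB1.

As designed, you'll see a clear anti-HA band at roughly 40–45 kDa, matching JAB1 in the input and looking just like a successful co-IP, even though the proteins never associate.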